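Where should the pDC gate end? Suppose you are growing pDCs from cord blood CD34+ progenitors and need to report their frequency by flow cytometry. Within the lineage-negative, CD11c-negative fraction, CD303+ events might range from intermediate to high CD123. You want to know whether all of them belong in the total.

Problem: Including them all overstates frequency. Without thorough blocking, most CD303 staining on the intermediate cells is nonspecific. Capture of the antibody or its dye by CD64 is the probable cause, but the check works whichever receptor is involved.

Check: Stain five portions of one sample after no block, your everyday block, human IgG, TruStain FcX, or IgG and TruStain together. Look for CD303 falling on intermediate cells while holding on CD123-high cells. A fluorescence-minus-one tube omits the antibody at fault and cannot answer this.

Remedy: Changing antibodies won't spare you from blocking. For 201A PE-Cy7, combine IgG and TruStain at 2.5 µL apiece in 50 µL total, wait 15 minutes at room temperature, and stain without a wash. Titrate your IgG stock. REAfinity PE-Vio770 needs IgG plus True-Stain Monocyte Blocker, whereas one blocker reduces the 201A BV421 signal.

Decision: For persistent staining, try IgG with monocyte blocker and check sorted cells for CLEC4C mRNA before believing it. For selective loss, keep the successful block and exclude the cells that turned negative.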